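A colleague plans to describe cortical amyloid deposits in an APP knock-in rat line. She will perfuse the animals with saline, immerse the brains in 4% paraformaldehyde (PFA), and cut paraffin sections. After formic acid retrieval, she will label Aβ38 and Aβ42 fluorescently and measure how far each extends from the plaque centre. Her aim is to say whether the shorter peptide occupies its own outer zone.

The plan needs a second fixative before it can support that claim. In NL-G-F knock-in mice, PFA gives a diffuse Aβ38 halo around plaque cores, whereas Bouin's or Davidson's fluid gives compact plaques. Whether rats behave this way is not established, and PFA sections alone cannot tell her. Nor will good Aβ42 staining settle it, because that marks plaques either way.

She should divide each perfused brain, immersing one hemisphere in PFA and the other in Bouin's for a day. Bouin's contains picric acid, which is explosive when dry. Both halves should be dehydrated and embedded alike, and the dewaxed sections given four minutes in 98% formic acid. She should add an N-terminal Aβ stain to her double label, then compare edges and Aβ38 signal at identical imaging settings.

If the halves agree across rats, her protocol stands. If they disagree, she should report the outer zone as fixative-dependent and compare groups only within one fixative. Calling either picture the native one would need independent evidence.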